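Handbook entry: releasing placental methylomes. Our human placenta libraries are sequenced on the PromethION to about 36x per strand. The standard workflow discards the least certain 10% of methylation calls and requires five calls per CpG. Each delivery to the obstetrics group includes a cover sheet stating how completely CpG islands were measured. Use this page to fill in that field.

1. Export each site's total calls N and passing calls V under one genome-wide cutoff, because failures concentrate at sites that average depth cannot identify.
2. Divide the number of island sites with N ≥ 5 and V < 5 by all island sites. Expect around 10%, although random loss predicts under 1%. That expectation is tentative, so always enter your own count.
3. List N < 5 separately, because those sites lacked coverage already.
4. Warn recipients that island averages may read high, since the lost sites appear to be mostly unmethylated.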